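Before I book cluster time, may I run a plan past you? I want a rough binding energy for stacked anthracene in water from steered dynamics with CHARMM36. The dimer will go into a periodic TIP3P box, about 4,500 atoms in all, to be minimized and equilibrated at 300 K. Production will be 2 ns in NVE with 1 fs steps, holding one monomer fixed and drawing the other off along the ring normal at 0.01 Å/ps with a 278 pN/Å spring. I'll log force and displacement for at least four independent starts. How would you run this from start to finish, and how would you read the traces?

I picture the moving anthracene sitting about 3.5 Å above its partner, jostled by water while the spring's anchor advances one ångström every 100 ps. It has time to tilt and slide, and water has time to enter the opening gap. Eventually it tumbles freely, feeling only weak drag.

Is it still near 300 K by then, with no thermostat? Roughly 1,500 waters have a heat capacity of about 27 kcal/mol/K, so even 10 kcal/mol of dissipated work warms them by only about 0.4 K. I would need something like ten kelvin to care. Integration drift should also fall well short of that with 1 fs steps, rigid water and properly converged electrostatics, so NVE is fine.

Does it meet its partner's periodic image? A cubic box would be roughly 35 Å wide, and the full pull ends near 23.5 Å separation, about 12 Å from the image. That affects at most the tail, well after unbinding.

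Does it feel hurried? At 1 m/s, I estimate a drag of a few piconewtons, adding roughly 0.5 kcal/mol over the useful distance. Slow rearrangements may add a little, which is tolerable for a rough answer.

I would book the time. I would minimize, equilibrate for about a nanosecond in NPT, settle at the mean volume in NVT, and take independently equilibrated, still-stacked starts into NVE. I would pull on the ring's center of mass, logging force frequently alongside temperature and total energy. Raw forces will fluctuate by roughly 100 pN, but smoothing should reveal a peak within the first few ångströms, followed by decay toward zero. I would integrate signed force over anchor displacement to the plateau near 10–12 Å separation, subtracting any change in spring energy. I expect a few kcal/mol, with roughly 1 kcal/mol of scatter between runs. The mean is a slight overestimate of the well depth along this path, and a usable rough binding energy, though not a standard-state free energy.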